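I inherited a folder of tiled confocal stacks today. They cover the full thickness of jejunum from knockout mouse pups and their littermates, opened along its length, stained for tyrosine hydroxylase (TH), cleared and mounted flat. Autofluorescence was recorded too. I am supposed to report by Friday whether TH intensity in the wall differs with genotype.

A central box would be quick, but it assumes every piece still has all its layers. Handling can strip off muscle and myenteric plexus while leaving a convincing surface, whichever microscope follows. I could mistake that loss for a phenotype.

So I will hide the genotypes, render both channels as 3D surfaces, and search the outer face for ledges and bare submucosa, checking doubtful spots in slices. Only areas with complete myenteric and submucosal plexuses qualify, however dim they are. Pieces without any are out.

Along the old mesenteric border, I need TH switched on to see the bright incoming bundles that would raise my average. I will cut them out by their course, remove the mucosa, and divide summed original TH by the volume left.

I should also confirm matched positions and staining batches, and compare how much each genotype loses. Since the size of these biases is unknown, I will calculate untrimmed values too. Any statement about fiber density must wait for fiber lengths.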